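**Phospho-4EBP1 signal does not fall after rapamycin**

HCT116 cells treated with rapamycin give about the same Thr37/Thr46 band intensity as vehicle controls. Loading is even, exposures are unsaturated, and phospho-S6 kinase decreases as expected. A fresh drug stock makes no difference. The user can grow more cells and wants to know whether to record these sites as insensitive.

**Possible cause:** The antibody detects 4EBP1 bearing one or two phosphates at these positions. Inhibition may deplete the double form while feeding the single form, leaving their combined signal level. An ELISA with this antibody shares the weakness. Support for this explanation is limited and partly inferred, so run a matched blot alongside the test below.

**Remedy:** Use the antibody to enrich the peptide, and distinguish the forms by mass.

1. Select a protease, such as trypsin, that spares the epitope and leaves the sites on one fragment. Predict masses with missed cleavages, allowing 79.97 Da for each phosphate.
2. Prepare light vehicle cultures and heavy Lys8/Arg10 rapamycin cultures by SILAC. Pool equal amounts of lysate protein.
3. Take 100–200 µg through denaturation, reduction, alkylation, digestion and C18 cleanup.
4. Incubate overnight at 4°C with magnetic beads covalently bearing the Thr37/Thr46 antibody. Capture an unmodified 4EBP1 peptide on separate beads.
5. Rinse in PBS, then 10 mM ammonium bicarbonate, then water. For dirty spectra, add an initial rinse in buffered 1 M KCl.
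6. Release peptides onto a MALDI plate with CHCA in 50% acetonitrile and 0.4% trifluoroacetic acid, keeping spots compact. Identify peaks by reflector mode or MS/MS, and measure them in linear mode.
7. Match isotope partners, allowing 8 Da per lysine plus 10 Da per arginine. Missed cleavages widen the gap.
8. Compute heavy/light for each phosphorylation state and divide by heavy/light for the unmodified peptide. Keep the two results separate.

**Interpretation:** A reduced double form with an increased single form means that the sites respond. Record insensitivity at this dose only if both are unchanged within replicate variation.

**Verification:** Repeat the captures, confirm that missed-cleavage products agree, and check that reversed labels invert the raw ratios. Mass alone cannot identify which site remains phosphorylated, and unequal capture and ionisation prevent reading occupancy from peak heights.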